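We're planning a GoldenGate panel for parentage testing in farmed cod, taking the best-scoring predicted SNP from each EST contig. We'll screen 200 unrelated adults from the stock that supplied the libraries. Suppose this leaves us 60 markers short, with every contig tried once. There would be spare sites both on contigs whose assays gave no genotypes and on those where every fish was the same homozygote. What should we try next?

**Reply**

Many people would first suspect that the screen was too narrow to reveal variation, but 200 unrelated fish from the source stock will expose any allele common enough to help with parentage.

What matters more is that your leftovers would have been rejected for different reasons. In one group the question went unanswered, and in the other the answer was no. When several predictions rest on the same observations, a no for one lowers the odds for the rest, while a broken test need not touch them.

Your shared observations are the reads in each contig. If a few faulty reads, or a rare haplotype, produced one apparent SNP, they probably produced its neighbours as well. An assay without genotypes has more likely met an intron or mismatch beneath an oligo. Simply taking the next-best scores from both groups would therefore tend to leave you short again, with less power to tell parents apart.

Go back to the failed contigs first. Failure barely carries over to another site, so they yield about as well as fresh contigs. Monomorphism carries over strongly, leaving those contigs with only about two-thirds of that yield. The evidence is limited, so scale your forecast to your own first array. If half its assays give markers, allow about 120 new assays on failed contigs for your 60, against about 180 on monomorphic ones. Keep the new oligos off the failed positions, and turn to monomorphic contigs only when the others run out, however well they score.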